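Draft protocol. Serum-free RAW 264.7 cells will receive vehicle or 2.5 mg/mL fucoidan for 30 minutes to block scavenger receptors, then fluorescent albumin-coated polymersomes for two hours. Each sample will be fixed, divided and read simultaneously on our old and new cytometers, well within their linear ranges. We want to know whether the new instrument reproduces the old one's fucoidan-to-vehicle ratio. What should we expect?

Comments. Dye loss between readings would be the usual concern, but the readings are simultaneous.

A ratio with and without a blocker combines all of that blocker's actions, and misleads when assigned to just one. Under these conditions fucoidan boosts bare polymersome uptake by an unknown means, so the coated ratio could understate the receptor's role.

That boost may well occur here, but you are assigning nothing to the receptor. Both instruments see portions of one sample, and any extra uptake is present equally in each. Expect matching ratios if the new cytometer performs properly, whether they lie above or below one. Proceed as drafted.

1. Mix each sample well before dividing it.
2. Gate single cells equivalently on both instruments.
3. Subtract each instrument's cell-only background and calculate the ratios.
4. Compare paired ratios against a tolerance chosen beforehand.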